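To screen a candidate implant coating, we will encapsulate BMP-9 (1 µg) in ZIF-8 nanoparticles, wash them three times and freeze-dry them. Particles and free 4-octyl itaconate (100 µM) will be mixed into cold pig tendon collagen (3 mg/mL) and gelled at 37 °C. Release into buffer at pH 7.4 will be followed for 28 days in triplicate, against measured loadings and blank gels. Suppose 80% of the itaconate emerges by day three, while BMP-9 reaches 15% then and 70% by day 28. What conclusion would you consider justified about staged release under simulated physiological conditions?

Assuming a 1 mL gel, the loads are about 24 µg of itaconate ester and up to 1 µg of BMP-9. A small molecule crosses millimetres of dilute collagen within hours, whereas encapsulated protein must first escape its particles. The observed order fits those rates.

One risk is dependence on the medium, since acid dissolves ZIF-8 and phosphate can attack it. However, pH 7.4 is the appropriate condition, and 100 µM of a weak acid cannot appreciably shift ordinary millimolar buffer. Erasing the separation would require BMP-9 to emerge roughly ten times faster, well beyond the likely effect of small pH drift. Release of only 15% by day three also argues against wholesale particle breakdown during gel preparation.

Another risk is mistaking slower release for delayed onset. Per microgram loaded, about 150 ng of BMP-9 emerges in three days and another 550 ng over the next 25. The early portion could be biologically active, but 85% remains unreleased when most of the itaconate has gone.

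The data justify concluding that release is staged in this buffer at pH 7.4, with early itaconate delivery overlapping sustained BMP-9 delivery over four weeks. That supports advancing the coating, with protein activity and timing in tissue remaining separate questions.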